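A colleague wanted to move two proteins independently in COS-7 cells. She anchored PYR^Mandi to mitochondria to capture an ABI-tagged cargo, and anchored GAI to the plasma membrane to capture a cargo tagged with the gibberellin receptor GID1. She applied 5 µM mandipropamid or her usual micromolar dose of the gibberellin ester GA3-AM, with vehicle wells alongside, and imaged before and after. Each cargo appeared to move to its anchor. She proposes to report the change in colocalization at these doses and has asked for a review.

Start by checking which receptors share the cell, because that decides whether the ligands can be read as separate inputs. Here they are PYR^Mandi and GID1, which belong to unrelated systems that are orthogonal to each other. Her plan is sound.

Trouble arises when an engineered receptor meets its parent's ligand. PYR^Mandi comes from an abscisic acid receptor, and micromolar ABA-AM can still make it bind ABI weakly, even when PYL is present. Pairing it with the ABA system would call for lowering that ligand's dose. Her second ligand is a gibberellin, so she has no such reason to change doses or add a binding titration.

She can finish the analysis in the usual way.

1. Select healthy cells with correctly localized anchors and unsaturated signals. Make the selection from the pretreatment images so that the response cannot influence it.
2. Subtract background, check channel alignment, and correct any fluorescence bleed-through using singly labeled cells.
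3. Outline each cell by the same rule at both time points, and use a matching focal plane.
4. Calculate the Pearson correlation between each cargo and its anchor, then subtract the value before treatment from the value afterward.
5. Process the vehicle wells identically, since cell movement and bleaching can shift the score without recruitment.
6. Average the changes within each independent experiment and compare ligand with vehicle across experiments. Show the individual cells too.
7. Report each system with its own dose and imaging time. Mitochondria and the plasma membrane have different shapes, so a larger correlation change at one does not establish tighter binding.

If each treatment raises colocalization above its vehicle control, she can attribute that recruitment to the intended ligand and receptor pair.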